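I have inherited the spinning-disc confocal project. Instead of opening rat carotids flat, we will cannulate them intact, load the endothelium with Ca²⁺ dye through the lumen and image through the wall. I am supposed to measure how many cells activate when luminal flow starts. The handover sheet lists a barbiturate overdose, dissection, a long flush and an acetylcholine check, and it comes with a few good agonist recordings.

Changing the mounting won't undo what reached the artery inside the rat. Pentoject can all but erase flow signalling while leaving acetylcholine responses, so neither the flush nor those recordings reassure me. Euthatal apparently spares it, which means "barbiturate" tells me too little.

I'll request CO₂ euthanasia. If injection is required, I'll first compare our exact product against CO₂ in a few animals, counting cells activated by luminal flow alone at 2–2.5 dyn/cm². With so little evidence across brands, I'll accept it only if the responses match, and recheck whenever the product changes.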